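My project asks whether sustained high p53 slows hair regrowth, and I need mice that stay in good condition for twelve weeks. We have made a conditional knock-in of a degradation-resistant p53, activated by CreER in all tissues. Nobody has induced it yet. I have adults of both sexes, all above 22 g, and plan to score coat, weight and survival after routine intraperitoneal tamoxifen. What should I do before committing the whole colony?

Pilot the injection route first. An allele that leaves p53 ready to fire may turn intraperitoneal tamoxifen in oil into a serious intestinal insult. You could lose the mutants, see healthy controls and abandon a usable line. This is known only from limited work with ligase-dead MDM2, so your allele needs its own check.

Obtain approval for subcutaneous injection and begin with a few mutants and Cre-positive wild-type littermates. Give 3 mg once, then 2 mg daily for three days. Volume is dose divided by concentration, so at 20 mg/mL you need 150 µL and then 100 µL. Move between sites on the back, avoiding your scoring patch, and watch for leakage.

Record weights every day. On days 5 and 10, take gut and skin for histology, p53 staining and allele-specific PCR, so that poor switching cannot pass for tolerance. If they are well and efficiently switched, proceed subcutaneously. If they sicken, compare routes at matched dose and recombination before declaring the allele lethal.

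Recheck switching at week twelve. Allow spare males, since tamoxifen can cause hernias at around two months regardless of genotype.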